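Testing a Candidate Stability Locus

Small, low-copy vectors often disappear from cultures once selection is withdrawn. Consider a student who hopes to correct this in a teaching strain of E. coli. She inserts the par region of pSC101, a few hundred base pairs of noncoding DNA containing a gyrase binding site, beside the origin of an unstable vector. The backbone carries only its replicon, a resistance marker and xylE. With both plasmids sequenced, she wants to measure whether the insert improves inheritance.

The design of such a test depends on what the insert encodes. A type IA partition cassette produces ParB, which spreads outward from parS and can silence nearby replication or resistance genes. Such a cassette should be placed between lac operators, with lacIq on the backbone to supply enough repressor to obstruct spreading. The student's fragment encodes no protein, and her vector supplies no ParB. Direct cloning is therefore appropriate, and the standard assay applies.

1. Confirm that the empty vector is rapidly lost from the chosen host. A stable control leaves no room to detect improvement.
2. Start three cultures of each plasmid from separate colonies, and grow them with antibiotic.
3. Dilute and spread a sample of each on nonselective agar. These plates represent generation zero.
4. Dilute each culture 1:1,000 into antibiotic-free broth and let it return to its previous density. The number of generations is the base-two logarithm of the dilution factor, so one passage gives about ten.
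5. Complete four passages, plating on nonselective agar after the second and fourth to sample generations 20 and 40.
6. Spray the colonies with catechol, which turns those expressing xylE yellow. Before spraying, replicate some plates onto antibiotic agar to verify that color agrees with resistance.
7. Calculate retention for each culture as the number of plasmid-bearing colonies divided by the total on the nonselective plate. Plot it against generations for both plasmids, showing the variation among cultures.

The curves can be read at face value. Consistently slower loss with the insert shows that it stabilizes the vector, whereas overlapping curves mean that it gives no detectable benefit under these conditions. Either conclusion applies to the host tested, and the controls must be repeated if the plasmids are moved to another species.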